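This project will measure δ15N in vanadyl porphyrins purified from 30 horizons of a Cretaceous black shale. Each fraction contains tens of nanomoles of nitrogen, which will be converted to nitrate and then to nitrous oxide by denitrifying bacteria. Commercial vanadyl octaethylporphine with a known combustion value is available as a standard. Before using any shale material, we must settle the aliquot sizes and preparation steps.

The oxidant will be 0.05 M recrystallized potassium persulfate in 0.5 M sodium hydroxide. At this alkalinity, we expect essentially complete conversion of the standard without ultraviolet exposure. We will not enlarge aliquots to allow for low literature yields, because those appear to stem from weakly basic reagents rather than from the pigment's resistance.

A target of 32 nmol of nitrate therefore requires 8 nmol of porphyrin. Fully dried aliquots will receive 1 mL of oxidant in tightly capped, combusted vials and be autoclaved for 55 minutes at 120°C. Nitrate will be quantified by chemiluminescence, with recovery defined as (nitrate − blank)/(4 × porphyrin), all in moles. Any shortfall will first prompt a check of the hydroxide concentration. Standard δ15N should fall within 0.4‰ of the combustion value.

Because complete conversion without irradiation is unestablished for natural extracts, shale fractions will receive six hours of ultraviolet light in dichloromethane before drying. We will drop that step only if exposed and unexposed splits agree in recovery and δ15N. Each route will have its own solvent blanks.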